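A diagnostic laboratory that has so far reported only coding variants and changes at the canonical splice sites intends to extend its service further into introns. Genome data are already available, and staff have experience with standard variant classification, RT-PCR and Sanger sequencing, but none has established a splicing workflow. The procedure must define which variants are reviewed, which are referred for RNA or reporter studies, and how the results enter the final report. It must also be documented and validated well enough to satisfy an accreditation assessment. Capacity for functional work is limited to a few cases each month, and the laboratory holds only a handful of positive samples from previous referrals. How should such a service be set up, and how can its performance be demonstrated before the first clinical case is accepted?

Start with a narrow scope of prediction followed by RT-PCR and Sanger sequencing, validated under ISO 15189, and refer reporter assays out initially.

1. Review rare variants in phenotype-relevant genes with SpliceAI of at least 0.2, lowering this to 0.1 for second alleles in recessive disease. Branchpoint variants can score zero, so separately review changes at a mapped branchpoint or the two bases upstream (BPHunter score of at least 3), and new AGs between branchpoint and acceptor. Many will splice normally, so these flags need RNA confirmation. Fix the software versions, transcripts and window.
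2. Refer cases where a result could change classification, without ranking solely by SpliceAI. Use blood if expression is adequate, then fibroblasts, and minigenes when no accessible tissue works.
3. Include at least three tissue-matched controls and a no-RT control. Sequence all products, inhibit nonsense-mediated decay in cultures, and use a heterozygous SNP to assess whether the variant allele makes normal transcript.
4. Follow the 2023 ClinGen splicing recommendations, applying PVS1 at the appropriate strength to RNA evidence without also counting PP3. Report tissue, method, HGVS RNA description and limitations, with an inconclusive category.
5. Validate filtering on about 100 published splice-altering variants and 100 experimentally neutral ones, including deep intronic, branchpoint and AG-creating examples, preferably ones not used to develop the tools. Set acceptance criteria beforehand and report sensitivity by region with confidence intervals.
6. Validate the assay blind on roughly 10 to 20 positives and similar negatives, supplementing your samples through exchanges and cell repositories. Repeat a subset across operators, days and transport delays.

Agree this method-based plan with the accreditation body early, so each new primer set needs only verification. Before launch, take several known cases from genome to report, record staff competence, and arrange external quality assessment.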